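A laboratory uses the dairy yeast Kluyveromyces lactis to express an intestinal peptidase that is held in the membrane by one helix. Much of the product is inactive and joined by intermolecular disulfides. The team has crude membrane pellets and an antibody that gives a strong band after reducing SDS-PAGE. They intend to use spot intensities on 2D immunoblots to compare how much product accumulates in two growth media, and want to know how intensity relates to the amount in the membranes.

The natural first move is to wash the pellets with Triton X-100 for cleaner spots. Following the protein through the preparation shows the risk.

Extraction and clarification divide a total T into supernatant S and pellet P. Only S is loaded, so spot intensity is proportional to T × R × F, where R = S/(S + P) and F is the fraction that focuses. Triton can merge membrane-anchored aggregates into larger ones that withstand reducing urea buffer. R then falls, and an abundant protein looks scarce.

To keep R high, omit the wash or make it detergent-free. Suspend membranes from 1 g of cells directly in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT, so that disulfides are reduced as the membrane dissolves. Mix for an hour at room temperature, then centrifuge at 16,000 × g for 45 minutes at 20°C.

Since this behavior is not established for every protein or yeast, measure R for each medium. Boil the pellet in 4% SDS with DTT and immunoblot equal proportions of both fractions. Inspect the 2D blot as well, because dissolving does not ensure focusing.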